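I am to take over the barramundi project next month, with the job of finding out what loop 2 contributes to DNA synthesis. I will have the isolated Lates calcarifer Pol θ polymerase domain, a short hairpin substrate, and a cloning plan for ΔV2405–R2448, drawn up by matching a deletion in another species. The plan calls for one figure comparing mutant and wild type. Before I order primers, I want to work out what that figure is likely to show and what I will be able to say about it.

I expect a severely impaired mutant, and it would be easy to caption that figure wrongly. The last residue in the range, R2448, belongs to the hinge that contacts the primer. Losing it is what damages hairpin extension in this domain, while the loop body can go. Perhaps it lines up the primer, or perhaps removing it strains the hinge. I don't need to choose between those to design the experiment.

Could I manage with just the one mutant? A binding curve could look normal and still leave me unable to separate hinge from body. More substrates would only repeat the same double removal. So the main change to the plan is two extra purifications.

First, I'll map the endpoints onto a substrate-bound structure, falling back on conserved edge residues in an alignment if necessary.

Second, I'll clone ΔV2405–M2447 and ΔP2402–P2441 along with the planned construct. The former gives back only the arginine, and the latter takes out the interior. Both should come out near wild type.

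Third, I'll assay the four proteins side by side from 0.5 to 500 nM. My mix will be 1 μM hairpin with a poly-dT template, 100 μM dATP and 5 mM MgCl2, held at 37°C for 5 minutes. I'll say "roughly wild type" in the caption, since a single time point could hide modest changes in rate or processivity.

Fourth, for evidence that doesn't involve shortening the protein, I'll make R2448A. It substantially lowers synthesis, as does K2395A at the hinge.

If my add-back recovers only partly, I'll have to allow for both boundary and body. If it fails, I'll check folding and try a smaller interior cut. I would credit the body only if hinge-sparing deletions and point mutations in it both hurt a folded enzyme, and I won't extend any of this to loop 1, whose body does matter.

I'll order primers for the whole set, and if the rescue is complete, the caption will assign the hairpin defect to R2448.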